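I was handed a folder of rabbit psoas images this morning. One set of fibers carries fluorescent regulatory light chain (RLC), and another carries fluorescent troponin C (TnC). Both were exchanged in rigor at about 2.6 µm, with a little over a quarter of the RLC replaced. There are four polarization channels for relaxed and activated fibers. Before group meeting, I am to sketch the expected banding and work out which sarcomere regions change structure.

I should start with where the protein could get in. Half a sarcomere is 1.3 µm and the thin filament is about 1.1 µm, leaving 0.2 µm beside the M-line free of overlap. So I'll draw RLC brightest in the proximal P-zone and TnC brightest in the I-band. Strain loosening RLC on attached heads would predict brighter overlap, but lattice crowding appears to matter more.

That explanation is an inference, and other groups' findings are inconsistent, so my sketch needs testing. I'll measure the point spread function (PSF) and compare blurred uniform and zone-by-zone density fits, beginning with 10% nonspecific signal. Dim tips alone prove nothing.

For structure, I need the order parameter P2 from the normalized polarization channels, since raw brightness mostly tells me about uptake. With density ρ and convolution ⊗, I'll fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. I'll try both density models to see whether the answer moves. Relaxed TnC should give flat P2 however striped it looks.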